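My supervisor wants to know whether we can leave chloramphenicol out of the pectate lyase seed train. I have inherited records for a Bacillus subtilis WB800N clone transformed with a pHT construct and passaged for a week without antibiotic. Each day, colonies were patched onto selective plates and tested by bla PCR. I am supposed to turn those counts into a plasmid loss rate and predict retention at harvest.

The obvious first move is to fit the positive fraction to f = (1 − p)^g, with p the loss per generation and g the number of generations. But what would I be counting? WB800 and WB800N both have a pBR322-derived plasmid built into the chromosome, including bla, the ColE1 origin, a portion of tetA, and cat (inactivated by neo in WB800N). A cured cell stays PCR-positive. Worse, if our vector recombined there, resistance could persist without any free plasmid, and I would report excellent stability.

I will therefore test the founding stock first, then resistant colonies from later passages, with plain WB800N as the negative control. After lysozyme at 1 mg/mL for 30 minutes at 37 °C, I will miniprep and compare cut and uncut DNA with the original construct. Retention means free plasmid and a complete matching digest, neither seen in the control. I will use the patch counts only if resistance tracks that result.

If the founder fails, these records cannot give a loss rate, and I will repeat the passages with a verified clone, preferably in the clean host KO7.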